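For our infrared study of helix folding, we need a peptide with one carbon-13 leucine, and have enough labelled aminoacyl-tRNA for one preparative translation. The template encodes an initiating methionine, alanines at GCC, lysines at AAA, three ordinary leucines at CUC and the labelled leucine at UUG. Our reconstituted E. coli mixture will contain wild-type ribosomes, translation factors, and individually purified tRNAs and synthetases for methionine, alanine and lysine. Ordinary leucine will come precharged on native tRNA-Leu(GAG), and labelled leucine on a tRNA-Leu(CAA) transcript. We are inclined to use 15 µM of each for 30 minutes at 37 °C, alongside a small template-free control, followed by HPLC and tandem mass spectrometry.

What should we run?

The two leucine tRNAs are supplied equally but consumed unequally. Each peptide takes three ordinary leucines and one labelled leucine, and without leucyl-tRNA synthetase neither pool is recharged. At 15 µM each, ordinary leucine caps the product at 5 µM, leaving at least two thirds of your label out of full-length peptide. Hydrolysis will lower the yield further. If the ordinary pool runs out, ribosomes waiting at CUC also risk dropping truncated chains.

Misplaced label worries me less. The CAA anticodon mismatches CUC at two positions, and GAG is a poor partner for UUG. Omitting the synthetase also prevents released leucine from being loaded onto the wrong tRNA, so it should stay out. Initiation at UUG is unlikely without a suitably placed ribosome-binding sequence.

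The labelled carrier is also an unmodified transcript, while its counterpart is native. Such transcripts usually translate, but this one may decode more slowly, and I cannot tell whether that or ribosome turnover would limit yield before leucine supply does. Both carriers need EF-Tu for delivery and protection from hydrolysis, so extra native tRNA could crowd out the transcript if the factor is scarce. Your template-free control makes no peptide and would reveal none of this.

Keep the labelled tRNA at 15 µM and raise the ordinary Leu-tRNA to about 50 µM, with EF-Tu scaled to cover the whole charged pool, probably 80 to 100 µM. Before committing the label, run a few microlitres of that mixture with unlabelled leucine on the same CAA transcript. If full-length peptide dominates and the yield would scale to your infrared needs, run the preparation for 30 minutes at 37 °C with the template-free control, HPLC and tandem mass spectrometry as intended.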